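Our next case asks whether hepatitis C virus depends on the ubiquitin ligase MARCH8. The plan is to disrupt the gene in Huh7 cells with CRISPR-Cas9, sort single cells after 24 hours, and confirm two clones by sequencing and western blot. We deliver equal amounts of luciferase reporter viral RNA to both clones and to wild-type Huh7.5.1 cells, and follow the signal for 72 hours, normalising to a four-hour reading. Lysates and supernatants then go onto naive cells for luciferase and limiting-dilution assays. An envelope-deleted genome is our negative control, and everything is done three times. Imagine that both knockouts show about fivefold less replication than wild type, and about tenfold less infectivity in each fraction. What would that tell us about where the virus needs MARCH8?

Our knockouts come from Huh7, but our comparator is Huh7.5.1, a derivative that is unusually permissive for hepatitis C virus. That difference alone could give fivefold less replication, and less replication would in turn lower infectivity in both fractions. The four-hour normalisation corrects only for RNA delivery and initial translation, and agreement between the clones does not help, because they share the same background. We therefore cannot say that the virus needs MARCH8 at any step, nor assign the extra twofold drop to assembly. We should repeat the comparison against the parental Huh7 cells and restore MARCH8 in both clones, then ask which defects remain and are rescued.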